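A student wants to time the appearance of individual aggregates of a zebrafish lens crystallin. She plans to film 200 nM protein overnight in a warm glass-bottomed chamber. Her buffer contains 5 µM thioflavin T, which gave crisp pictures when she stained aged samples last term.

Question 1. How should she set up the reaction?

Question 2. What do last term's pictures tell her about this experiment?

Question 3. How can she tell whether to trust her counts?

Answer 1. Start with 1 µM dye, aiming for the least that reveals particles.

Answer 2. They show only that finished aggregates stain well. Dye present during growth can hinder assembly. Dilute full-length p53 can be inhibited by just 10 µM, whereas 1 µM allows imaging with little disturbance.

Answer 3. That guidance rests on one protein, so she should grow her crystallin with 0, 0.5, 1, 5 and 10 µM dye, then bring all samples to equal dye. A trustworthy condition matches the zero-dye sample in particle count, area and brightness.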